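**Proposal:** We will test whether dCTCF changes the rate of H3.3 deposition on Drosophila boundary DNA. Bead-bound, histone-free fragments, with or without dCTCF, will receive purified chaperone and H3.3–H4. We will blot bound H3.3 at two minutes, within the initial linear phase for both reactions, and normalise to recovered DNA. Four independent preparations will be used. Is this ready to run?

**Review:** Unequal bead recovery is the obvious objection, and normalising to DNA answers it.

The design does derive a rate from one measured amount. That misleads when material has had time to leave, and leaves unequally between groups. At mended DNA breaks in yeast, for instance, a mark of new histones fails to build up, probably because it is rapidly removed. Unequal residence might also explain why, in fly cells, H3.3 peaks at dCTCF-bound H3K27me3 boundaries despite locally low turnover, while both rise at GAF sites.

Here, however, the DNA starts empty and is sampled during the initial linear phase. Losses have not yet appreciably shaped the amount bound, or accumulation would be levelling off. The signal therefore reports deposition. Run it as written, divide bound H3.3 per unit DNA by the two minutes, and compare the reactions across the four preparations.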